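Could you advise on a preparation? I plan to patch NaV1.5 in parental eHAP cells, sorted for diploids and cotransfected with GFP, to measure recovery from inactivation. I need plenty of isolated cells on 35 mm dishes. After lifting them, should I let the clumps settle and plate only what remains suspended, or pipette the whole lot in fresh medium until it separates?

Your second option applies force to living cells ahead of a delicate measurement, and a cell's reaction to force can be mistaken for poor health. For that to spoil the work, though, the cells must be susceptible at the level of handling you use.

The eHAP derivative BeHAPe is susceptible, probably through an off-target mutation. Fresh medium and shear make it bleb and resist sealing, which is why it gets conditioned medium, a 10 µm mesh and only about 30 minutes in the bath.

You have the parent line, which doesn't show that blebbing. Discarding the clumps would throw away transfected cells for no benefit. Resuspend everything in fresh medium, triturate until the cells separate, plate sparsely, and patch isolated green cells as usual.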